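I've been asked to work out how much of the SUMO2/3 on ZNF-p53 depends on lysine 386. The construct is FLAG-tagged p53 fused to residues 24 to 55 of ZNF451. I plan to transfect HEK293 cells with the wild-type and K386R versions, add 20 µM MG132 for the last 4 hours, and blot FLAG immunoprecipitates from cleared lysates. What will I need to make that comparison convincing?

I need a strong wild-type signal, or any residual modification of K386R could slip below detection and look like complete loss. That makes MG132 the step to reconsider. It is meant to preserve conjugates, but with this fusion, these cells and this treatment, it lowers the SUMO2/3 signal recovered from cleared lysates. Total fusion doesn't change significantly, so my FLAG blot wouldn't warn me.

My default is therefore no drug. Labs get different results with proteasome inhibition, though, so I'll start with a pilot.

First, I'll treat matched wild-type dishes with 20 µM MG132 or an equal volume of DMSO for 4 hours.

Second, I'll harvest each condition by both standard lysis and hot SDS lysis, since clearing a standard lysate discards any insoluble conjugates. Both buffers get N-ethylmaleimide to block SUMO proteases.

Third, I'll dilute the SDS to about 0.1%, immunoprecipitate all samples with anti-FLAG, and divide each SUMO2/3 signal by its FLAG signal.

Fourth, I'll choose the protocol. If MG132 raises the ratio, I keep it. If the ratio drops only with standard lysis, I move to hot SDS. If it drops with both or stays level, the drug goes.

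I also need an inactive module to show the baseline. That means replacing four residues with alanine in each of its two SUMO-interacting motifs, because mutating just one leaves modification in cells. I'll confirm this control by immunoprecipitation, as a lysate blot can miss faint conjugates.

Finally, I'll process all the constructs together in independent transfections and divide the K386R ratio by the wild-type ratio. That gives the fraction of signal remaining without lysine 386. Unless the pilot shows a gain from MG132, I'll run the whole comparison without it.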